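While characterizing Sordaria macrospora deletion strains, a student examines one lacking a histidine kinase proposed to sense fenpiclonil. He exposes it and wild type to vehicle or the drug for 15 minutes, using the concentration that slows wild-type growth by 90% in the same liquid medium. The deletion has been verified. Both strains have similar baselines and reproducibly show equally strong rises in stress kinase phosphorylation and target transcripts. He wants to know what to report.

He should report that this histidine kinase is not required for the response under the conditions tested.

**Question 1. When would a responding mutant be poor grounds for that conclusion?**

It would be poor grounds if the dose were far above that needed to inhibit growth, for instance a hundred times higher. Excess drug can reach a pathway by another route and conceal a sensor requirement that holds at lower doses.

**Question 2. Which detail shows that the straightforward reading is right here?**

He used the concentration that inhibits wild-type growth by 90% in the assay medium, so dose divided by IC90 is one. The mutant responds fully without any great excess of drug. Its normal baseline and the agreement between the two readouts support the same reading.

**Question 3. How should he present the finding?**

He should show each strain's induction over its vehicle control, with uncertainty, and give the dose and culture conditions. The claim concerns acute signaling, since the mutant's growth sensitivity is a separate measurement. He can then move on to the next candidate.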